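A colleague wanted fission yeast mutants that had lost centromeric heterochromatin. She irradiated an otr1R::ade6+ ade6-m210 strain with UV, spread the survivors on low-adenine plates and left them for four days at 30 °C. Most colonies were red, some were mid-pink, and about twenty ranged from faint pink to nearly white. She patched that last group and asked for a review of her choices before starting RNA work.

Check the endogenous ade6 allele first, because it sets the color of a fully desilenced colony. In strains with the ade6-DN/N deletion, even clr4∆ stays distinctly pink, and taking the whitest colonies can favor chaperone or transcription mutants. Her strain carries ade6-m210, in which clr4∆ is faint pink to nearly white. She picked the right group and should carry on.

She should restreak the patches beside the parent and an ade6-m210 clr4∆ strain. Reports on these shades are qualitative and mixed across labs, so that plate also checks the expected color on her medium. Isolates that are markedly slow or temperature-sensitive on rich medium can wait, since color separates chaperone mutants poorly in this background.

The RNA work can then go ahead. RT-qPCR of the reporter will show whether silencing is lost, and a strong rise in tlh or cenH will point to a general heterochromatin defect. H3K9me2 ChIP, normalized to act1, completes the classification. A clr4∆-like mutant falls to background at dg and tlh, whereas an RNAi mutant keeps the mark at tlh and part of it at dg.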